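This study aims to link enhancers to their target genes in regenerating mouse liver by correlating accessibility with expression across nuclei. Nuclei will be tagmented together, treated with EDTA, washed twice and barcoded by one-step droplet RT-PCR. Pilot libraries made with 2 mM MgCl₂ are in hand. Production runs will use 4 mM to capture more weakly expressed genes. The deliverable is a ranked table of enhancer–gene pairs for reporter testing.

**Chemistry.** Linking requires good signal in both modalities. Used alone, 4 mM MgCl₂ raises RNA yield but reduces the ATAC fraction of reads in peaks (FRiP), probably through residual Tn5 cutting lysed nuclei's DNA and free adapters priming amplification. That background would weaken the correlations we intend to rank. The production mix will therefore include, at final droplet concentrations, 1 µM unamplifiable duplex decoy and 0.5 µM adapter-complementary blocker with a non-extendable 3′ end. Reverse transcription will run for 90 minutes at 42°C.

**Qualification.** Direct evidence for the rescue is limited to mouse fibroblasts. We will first test a single liver preparation at 2 mM and at 4 mM with no additive, decoy only, blocker only and both. After downsampling to a common depth, the full mix must approach the 2 mM FRiP, retain the 4 mM RNA UMI yield and barcode normally. Otherwise we will retitrate.

**Filtering.** Cross-modality reads will be identified by the constant sequence after the barcode and discarded. Their scarcity does not rule out genomic background, so FRiP remains the criterion.

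**Linking.** Using qualified runs, we will rank nearby peak–gene correlations against matched background peaks.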